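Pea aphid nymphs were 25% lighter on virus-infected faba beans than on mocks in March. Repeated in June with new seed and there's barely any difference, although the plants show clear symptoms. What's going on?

I'd suspect the season first and the seed second. Symptoms show that the plants are infected, but don't reliably track effects on aphids.

1. June warmth and light can change titer and plant quality, and speed development so that control aphids finish growing and the others catch up. Repeat in a cabinet at 20°C with 16-hour days, inoculating at March's leaf stage and weighing at five days old.
2. The new seed may respond differently, since faba bean partly outcrosses and lots vary even within a cultivar. Return to the old lot or an inbred line.
3. The aphids or inoculum may have changed through crowding or repeated passage. Use nymphs born within 24 hours to uncrowded, wingless mothers, and restart the virus from stored stock.

Look at your raw weights first. Lighter June controls suggest stressed or contaminated mocks, so test them for virus. Heavier aphids in both groups suggest catching up. Compare confidence intervals as well, because two noisy runs can both fit a modest effect.

Then run both seed lots together, mock and infected, with 12 to 15 plants each, averaging five nymphs per plant. An effect in both implicates season, and one in the old lot alone implicates seed. If neither responds, suspect the cultures or an overestimate in March.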